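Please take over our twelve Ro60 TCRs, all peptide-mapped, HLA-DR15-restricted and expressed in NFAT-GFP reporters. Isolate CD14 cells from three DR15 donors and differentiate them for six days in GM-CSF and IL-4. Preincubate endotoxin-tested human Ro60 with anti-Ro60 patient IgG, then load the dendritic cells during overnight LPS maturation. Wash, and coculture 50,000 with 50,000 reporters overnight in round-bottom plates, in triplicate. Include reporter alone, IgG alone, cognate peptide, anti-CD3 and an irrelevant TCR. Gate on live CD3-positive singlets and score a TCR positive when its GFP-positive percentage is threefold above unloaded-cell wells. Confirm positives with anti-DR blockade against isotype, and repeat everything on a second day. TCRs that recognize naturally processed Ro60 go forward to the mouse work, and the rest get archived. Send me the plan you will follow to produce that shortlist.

Since a negative result sends a TCR to the archive, I'm thinking mainly about how a good receptor could fail this screen. Poor uptake seems unlikely, because immature dendritic cells capture immune complexes through Fc receptors and keep processing antigen early in LPS maturation. Cognate peptide and anti-CD3 will expose inadequate DR15 presentation or unresponsive reporters, while IgG alone and the irrelevant TCR cover nonspecific activation.

The unloaded wells are harder to trust. Ro60 is a ubiquitous self protein, so the dendritic cells already contain it and could deliver it to HLA-DR through autophagy or uptake of dying neighbors. A sensitive TCR might therefore respond without any added antigen. As an illustration, 25% GFP-positive cells unloaded and 50% loaded would fail the threefold rule, although both responses could reflect naturally processed Ro60. Reporter-alone wells would reveal the raised background, but the scoring ignores them, and blocking only the positives would never rescue that TCR.

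I also couldn't simply call such a background positive, since it might reflect another self peptide or alloreactivity to a donor's other HLA molecules. Anti-DR would establish DR dependence, but establishing the antigen requires removing Ro60.

I'm confident this risk is real, though I can't predict whether it affects any of these twelve. I will follow your three-donor differentiation, loading, coculture, controls, gating and second-day repeat, with two changes. First, I will compare unloaded wells with reporter alone and the irrelevant TCR, and run anti-DR against isotype on both unloaded and loaded cells for every receptor. Second, I will retest any TCR with a DR-dependent unloaded response on Ro60-knockout and parental DR15 presenting cells, including Ro60 add-back. TCRs will go forward if they reproducibly meet your threefold and blockade criteria, or if their response falls with knockout and returns with add-back. I will archive those meeting neither criterion, provided their positive controls worked.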